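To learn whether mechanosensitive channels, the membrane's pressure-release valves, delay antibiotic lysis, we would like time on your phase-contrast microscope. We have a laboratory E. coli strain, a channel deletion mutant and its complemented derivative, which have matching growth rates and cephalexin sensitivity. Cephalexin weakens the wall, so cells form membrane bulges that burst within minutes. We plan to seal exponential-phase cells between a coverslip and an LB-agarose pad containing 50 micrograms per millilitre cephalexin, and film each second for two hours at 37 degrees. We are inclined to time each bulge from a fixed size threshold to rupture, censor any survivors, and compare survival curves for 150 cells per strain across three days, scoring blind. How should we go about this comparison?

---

Mechanosensitive channels are best known for rescuing cells from sudden osmotic shock, so can they act on a bulge that lasts minutes? They respond to membrane tension whatever its cause, open within milliseconds, and do so below the tension that tears the bilayer. A bulge without wall support bears that tension directly. The channels therefore have an opportunity to matter, and one frame per second resolves a lifetime of minutes to about one percent.

Does the pad distort that lifetime? Drying would raise osmolarity and protect bulges, but sealing limits evaporation. Agarose may give some mechanical support, though all three strains meet the same support. Could the seal starve them of oxygen? A sparse layer of cells, as single-cell scoring requires, sits against a vastly larger volume of aerated medium, and oxygen diffuses a millimetre in several minutes. E. coli also keeps growing in LB as oxygen falls. With gentle phase-contrast illumination, I see little reason for the chamber to create a strain difference.

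Is the starting point fair? Timing from drug exposure would mix wall damage with membrane survival. Starting at a fixed bulge size separates them and compares membranes at similar curvature, which matters because tension scales with pressure times radius. Some cells might burst before qualifying, but bulges typically emerge within seconds and then persist for minutes, so an ordinary detection threshold should lose few. Matching growth and drug sensitivity, together with complementation, make an unrelated strain difference unlikely.

Would censoring or sample size mislead? Survivors at the end of filming will mostly be late-forming bulges, which survival analysis accommodates. With nearly 150 ruptures per strain, the standard error of the log hazard ratio is about 0.12, adequate for a moderate effect, and three days show whether it repeats.

I am reasonably confident the design is sound, so go ahead as planned. Score blind from threshold to rupture, compare the survival curves within days, and look for shorter lifetimes in the mutant that complementation restores.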